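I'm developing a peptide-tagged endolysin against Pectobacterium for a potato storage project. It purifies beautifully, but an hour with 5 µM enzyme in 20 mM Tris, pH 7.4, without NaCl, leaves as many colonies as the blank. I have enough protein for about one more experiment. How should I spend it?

Most people would raise the dose, but Tris at pH 7.4 can conceal a fusion's killing even without salt. Another buffer or slightly higher pH sometimes uncovers it, though neither is guaranteed to.

Spend your protein on four conditions: 20 mM HEPES and 20 mM Tris, at pH 7.4 and 8.0 apiece, measured at assay temperature. Pair each with a storage-buffer blank. Neutralize and plate at 0, 1, 3, 6 and 12 hours. Wherever blanks stay healthy, compute log10(blank CFU/treated CFU). Abandon the enzyme only if all four remain negative throughout.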